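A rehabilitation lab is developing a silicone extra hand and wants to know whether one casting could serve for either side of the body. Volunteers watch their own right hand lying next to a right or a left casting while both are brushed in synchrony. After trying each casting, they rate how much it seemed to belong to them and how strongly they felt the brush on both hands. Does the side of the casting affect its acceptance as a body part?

Start from what produces each rating. Ownership depends on synchrony and anatomical fit. With the real hand visible, touch on both hands can arise about as strongly with either casting.

Write each volunteer's right-minus-left differences as O = a + e for ownership and T = f for touch, where a is the true ownership effect and e and f are noise. Their average is (a + e + f)/2.

If the noise terms are independent, each with standard deviation s, ownership alone has a standardized effect of a/s, whereas the average has a/(s√2). Touch adds noise without signal, so a combined acceptance score needs about twice as many volunteers. Positively correlated noise makes matters worse.

Therefore, test ownership alone, using t = mean(O)/(SD(O)/√n) with n − 1 degrees of freedom for n volunteers. Report touch as secondary, since strong touch with the left casting does not demonstrate acceptance.

The assumption that touch ignores side rests on thin evidence. Check it with an equivalence test on T, using bounds chosen beforehand.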